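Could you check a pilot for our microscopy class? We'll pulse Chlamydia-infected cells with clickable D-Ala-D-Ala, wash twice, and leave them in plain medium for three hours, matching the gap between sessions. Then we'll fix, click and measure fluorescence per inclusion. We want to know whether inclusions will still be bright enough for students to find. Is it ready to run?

You're measuring a standing amount, which blends what has arrived with what has yet to leave. That causes trouble when it is read as a rate. A lymph node crowded with T cells can suggest vigorous division when the cells are probably just slow to exit. In Chlamydia, retained probe keeps entering the wall after washing, so a lasting signal can disguise rapid turnover.

That may well happen in your wells. But you're asking only how bright the inclusions are at three hours, and newly incorporated label is as visible as the original. Run it as written, using the class microscopes to judge signal against background.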